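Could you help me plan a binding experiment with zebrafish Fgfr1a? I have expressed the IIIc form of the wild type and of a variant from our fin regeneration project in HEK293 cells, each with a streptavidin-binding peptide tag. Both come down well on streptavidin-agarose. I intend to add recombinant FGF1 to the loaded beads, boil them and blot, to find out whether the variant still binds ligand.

Start with FGF2 instead, although it is more basic. FGF1 can stick strongly to streptavidin-agarose itself, and boiling releases that ligand too, so an inactive variant could look functional.

Incubate each sample with 5 µg FGF2 for one hour at 4°C. Wash with lysis buffer containing 0.3% Nonidet P-40, then PBS. Give an equal volume of empty beads the same ligand and washes. Support for these conditions is limited, so check that empty beads retain far less than your wild-type fish receptor beads before subtracting that background and comparing variants.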